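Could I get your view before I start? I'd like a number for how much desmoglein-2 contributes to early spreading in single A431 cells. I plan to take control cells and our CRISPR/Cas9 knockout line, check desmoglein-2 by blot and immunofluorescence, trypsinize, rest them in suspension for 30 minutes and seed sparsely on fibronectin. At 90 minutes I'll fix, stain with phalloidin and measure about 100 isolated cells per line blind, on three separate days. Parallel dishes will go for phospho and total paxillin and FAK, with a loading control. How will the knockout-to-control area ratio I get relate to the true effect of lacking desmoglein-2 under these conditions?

I'll follow desmoglein-2 from dish to measurement. Trypsin can clip its extracellular portion, and detachment sends some inside the cell, so controls may start with less surface protein than your blot suggests. That would shrink the contrast if spreading needed the intact surface pool. However, controls keep their internal pool and have two hours to replenish, while knockouts have none, and trypsinization is part of the conditions you're asking about.

Next I follow the cells. Poorly attached ones leave in the washes, and clumped ones go unmeasured. Biasing the ratio much would take substantial, unequal losses, which seem unlikely for sparse A431 cells after 90 minutes on fibronectin. Phalloidin then outlines the survivors equally well in both lines.

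Finally, could the difference come from another edited gene? An off-target cut would have to disrupt something that appreciably affects spreading, which is unlikely with a well-chosen guide. Ordinary clonal variation is more plausible if the line came from one cell, and matters most for a small difference.

I expect your ratio to be a reasonable estimate of the true effect under these conditions, without a predictable large bias either way. Re-expressing desmoglein-2 would firm up the attribution, especially if the ratio lands near one.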